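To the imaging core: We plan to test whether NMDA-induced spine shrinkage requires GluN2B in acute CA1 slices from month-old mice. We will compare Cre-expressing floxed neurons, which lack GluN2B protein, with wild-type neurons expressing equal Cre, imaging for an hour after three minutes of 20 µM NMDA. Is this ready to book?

Thanks for asking. Cre toxicity is the usual objection, but your controls carry it too. You are also inferring necessity from an inactivated component, which can mislead when that component stays around and keeps doing part of its job. Fly blood cells that cannot migrate disturb the nerve cord more than missing ones do, probably because they go on depositing collagen in the head.

With spines, this happens under Ro 25-6981: current falls, but GluN2B still binds agonist and drives shrinkage, so drug experiments need a glutamate-site competitor such as conantokin-G. That error requires a subunit that is still there. Your neurons have none, leaving neither its binding site nor its signalling tail. Book the microscope and compare the genotypes at 50–60 minutes, with animals as replicates.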